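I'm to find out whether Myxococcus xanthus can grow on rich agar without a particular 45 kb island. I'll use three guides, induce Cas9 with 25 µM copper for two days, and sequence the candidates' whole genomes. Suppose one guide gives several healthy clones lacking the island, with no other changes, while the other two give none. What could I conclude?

The usual worry would be a suppressor mutation or a relocated copy, but the genome sequences would exclude both. What catches my eye is the pair of zeros from one gentle treatment, since an underpowered test can make partial ability look like none. In malaria parasites, a drug dose that lets detergent release one cytosolic protein can leave another behind, falsely suggesting that it sits in an organelle. My two guides might likewise be capable, though probably short of Cas9, and a brief, strong induction might reveal that.

To mislead me, though, a zero would have to enter my argument. My question concerns the island, and weak induction can only make deletions scarcer. It can't fake a living, verified mutant.

I would conclude that the island is dispensable on rich agar, and make no claim about the other guides. I'll induce at 25 µM as planned and freeze the verified clones.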